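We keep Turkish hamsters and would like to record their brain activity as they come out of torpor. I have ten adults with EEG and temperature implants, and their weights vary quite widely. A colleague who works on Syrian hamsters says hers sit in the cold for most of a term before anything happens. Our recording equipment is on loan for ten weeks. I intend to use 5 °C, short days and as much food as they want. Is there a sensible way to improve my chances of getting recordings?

Look at food supply first. In Syrian hamsters, plenty of food means waiting about three months, while a shortage after cold acclimation reduces that to about one. However, the schedule comes from one laboratory and is not established for Turkish hamsters, so it can only guide a pilot.

1. Decide whether underfeeding would distort your EEG question. If so, feed fully and extend the loan.
2. Obtain specific permission for restriction in the cold. Animals unable to arouse can die, so define weight-loss and bout-duration thresholds at which you will warm and feed them.
3. Give everyone at least three weeks at 5 °C, in individual cages with eight hours of light, normal food and continuous water. Rushing this appears to undermine repeated arousal, probably because brown fat is not ready. Allow longer if heat production or day-length sensing might be impaired.
4. Measure each animal's weight and real intake meanwhile. Syrians do best starting at 115–135 g and often do poorly above 140 g, but you will need your own range.
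5. Step food down in a few animals, leaving the rest fed for comparison. The Syrian recipe is to clear the hoard, keep the nest, and give 10 g on day 21, 5 g on day 22 and 3 g each day after, with torpor expected near day 31. Have your vet adapt those amounts to your intake records.
6. Stick to one food. The recipe leaves the choice unclear, and 3 g of sunflower kernels provides about 17 kcal against 11 kcal for chow.
7. Sample temperature every 90 minutes or more often. Film each torpid animal's breathing for five minutes a day, and treat undetectable breathing as a veterinary emergency.
8. Count first entries and continued cycling separately, accepting only bouts that end without help.

Extend rationing to the others only if onset comes sooner, weight loss stays acceptable and the animals reliably rewarm themselves.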